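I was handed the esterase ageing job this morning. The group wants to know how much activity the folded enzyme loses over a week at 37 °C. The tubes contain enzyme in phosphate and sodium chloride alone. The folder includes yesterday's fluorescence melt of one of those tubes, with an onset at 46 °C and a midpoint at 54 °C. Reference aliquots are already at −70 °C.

First I match the melt's buffer to the incubation buffer, and they are identical and detergent-free. I would worry if I were borrowing a midpoint for a detergent formulation. Scaffolded SARS-CoV-2 receptor-binding domain, for instance, apparently drops from about 49 to 37 °C in 0.75% CHAPS. Other proteins can shift either way, so I would rescan if we added detergent. As things stand, 37 °C is below onset and 17 °C below the midpoint. I'll run it as requested, checking activity against the frozen references on days 0, 1, 3 and 7.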